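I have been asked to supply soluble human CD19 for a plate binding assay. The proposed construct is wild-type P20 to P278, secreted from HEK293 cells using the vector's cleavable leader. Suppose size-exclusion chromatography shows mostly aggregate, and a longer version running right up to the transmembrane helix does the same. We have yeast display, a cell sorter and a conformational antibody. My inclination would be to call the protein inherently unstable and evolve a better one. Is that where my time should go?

The construct ending at P278 already lacks the hydrophobic membrane-proximal stretch, and in this scenario it aggregates just like the longer one. That is the detail I care about.

I would hesitate to blame the fold if I were looking at a dim yeast fusion with that stretch and the native signal peptide still sitting after Aga2p. Keeping those pieces sharply reduces both tag signals and almost eliminates conformational binding, and most likely hampers folding as well. Here, though, the protein is secreted with a cleavable leader, and dropping the stretch makes no difference. Wild-type CD19 aggregates from HEK293 cells because its own stability and folding are limited. More work on the ends is not what this job needs, so I can proceed with the usual engineering.

1. I will put P20 to P278 after Aga2p, flanked by HA and a second tag. I expect good display with antibody staining near background.
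2. I will randomly mutagenize that insert, aiming for about three nucleotide changes per gene.
3. I will induce overnight at 20 °C in SG-CAA, then stain for 30 minutes at 4 °C with 10 nM anti-HA and the other reagents at 67 nM.
4. I will sort for high conformational binding relative to display, so that abundance alone does not win. A signal gain of around tenfold or more is a reasonable expectation.
5. I will retest individual clones in three independent inductions, reading both tags and the antibody.
6. To confirm that the antibody reports folding, I will hold aliquots for 10 minutes on ice or at 45, 55, 65 or 75 °C, cool them, and look for loss of binding with heat.
7. I will secrete the best hits and run them on the size-exclusion column.

My original reading stands. I will start the stability library and supply a variant that elutes as monomer.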